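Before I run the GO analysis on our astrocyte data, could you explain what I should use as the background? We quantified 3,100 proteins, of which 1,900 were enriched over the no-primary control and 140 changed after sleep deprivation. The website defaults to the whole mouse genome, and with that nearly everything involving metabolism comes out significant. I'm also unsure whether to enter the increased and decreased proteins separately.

Your background should be the 1,900 enriched proteins, assuming those were the ones tested for sleep effects. It must represent everything that could have been a hit, and the whole genome inflates metabolism because mass spectrometry favors abundant enzymes.

1. Upload the 1,900 as a custom background, using g:Profiler or DAVID if your site won't allow it. If you tested all 3,100, use those, or preferably restrict both lists to enriched proteins.

2. Run increased and decreased proteins separately against that same background, then all 140 together to catch pathways with mixed responses.

3. Use an FDR of 0.05, and be wary of terms resting on only two proteins.

Expect far fewer terms. If none survive, try GSEA on all tested proteins ranked by signed test statistic, which can detect small coordinated shifts.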